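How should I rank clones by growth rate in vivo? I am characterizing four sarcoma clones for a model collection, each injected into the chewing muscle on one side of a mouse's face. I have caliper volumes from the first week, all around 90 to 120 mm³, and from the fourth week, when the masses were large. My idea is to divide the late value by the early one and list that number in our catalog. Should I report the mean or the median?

Neither will help, because the denominator may hardly reflect tumor at all. In a mouse's cheek, calipers take in the muscle around a small mass and can return roughly 100 mm³ with next to nothing growing. Imagine true starting volumes of 10 and 50 mm³ that both read as 100. If they finish at the same size, your ratios will match despite a fivefold difference in relative growth. Averaging more readings cannot recover that difference.

For the existing animals, drop the ratios and compare absolute fourth-week volumes, assuming equal cell doses. Exclude nobody on the first-week value. Label the results as caliper estimates, since large cheek tumors tend to read low.

For real fold-changes, scan the next batch by CT at both times. Have software register each head to its mirror image and total the extra tissue on the injected side, which works only while the mass stays one-sided. Use baselines well above the variation between repeat scans.

This has been examined in few cell lines, so measure some uninjected mice blind to see your own background.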